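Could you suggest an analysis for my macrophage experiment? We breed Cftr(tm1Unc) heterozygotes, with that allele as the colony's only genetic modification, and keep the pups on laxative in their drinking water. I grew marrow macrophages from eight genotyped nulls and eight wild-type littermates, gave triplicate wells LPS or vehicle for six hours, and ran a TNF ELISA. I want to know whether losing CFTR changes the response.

Most people would start by comparing the genotypes directly, and here that is right. The comparison misleads in gut-corrected mice, whose FABP-hCFTR rescue transgene supplies human CFTR to macrophages. Your animals carry only the null allele, so they have no such source.

Average the triplicates, subtract each mouse's vehicle value from its LPS value, and compare genotypes in a linear model that accounts for litter. Count each mouse once. Report the difference with its confidence interval, and read it as the effect of Cftr loss on TNF release under these conditions.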